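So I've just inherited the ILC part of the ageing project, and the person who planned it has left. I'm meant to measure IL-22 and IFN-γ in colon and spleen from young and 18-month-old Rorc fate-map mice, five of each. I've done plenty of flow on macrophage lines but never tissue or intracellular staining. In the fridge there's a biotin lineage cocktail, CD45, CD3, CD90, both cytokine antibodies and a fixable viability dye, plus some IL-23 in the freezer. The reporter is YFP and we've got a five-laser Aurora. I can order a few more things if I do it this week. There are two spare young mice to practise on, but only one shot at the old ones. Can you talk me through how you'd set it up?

I'd use a four-hour stimulation followed by formaldehyde fixation, and rehearse it fully on each spare mouse. The main traps are losing YFP during permeabilisation and counting T cells as ILCs, since Rorc fate mapping labels both.

1. Order fluorescent streptavidin, CD127, NKp46, NK1.1, TCRβ, TCRγδ, CD5, Fc block, brefeldin A, PMA, ionomycin, IL-1β, a formaldehyde/saponin kit, collagenase VIII, DNase, Percoll, and counting and reference beads. Check colours in Cytek's panel tool, giving CD5 its own, and make sure your cocktail lacks NK1.1 and CD4, which would remove some ILCs.
2. Wash opened colon and strip the epithelium twice in 5 mM EDTA for 15 minutes at 37°C. Rinse well, mince, and digest for 30 to 40 minutes in 1 mg/ml collagenase with 0.1 mg/ml DNase. Enrich on 40/80% Percoll. Mash spleens and lyse red cells.
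3. Plate up to two million cells per well. Compare medium alone, IL-23 plus IL-1β (20 ng/ml each) for IL-22, and PMA (50 ng/ml) plus ionomycin (500 ng/ml) for IFN-γ. Add brefeldin to all wells after the first hour. Pool several spleen wells, as ILCs are scarce.
4. Stain with viability dye, block, then add surface antibodies followed by streptavidin. Fix for 20 minutes and stain cytokines in permeabilisation buffer. Include CD3 intracellularly to catch T cells that have lost it from the surface. Avoid Foxp3 buffer, which strips YFP.
5. Gate live CD45+ lineage-negative, CD3/TCR-negative CD90+ CD127+ cells, then split by YFP. Plot CD5 within the YFP+ gate and keep the negative cells. T cells that downregulate CD3 and their receptor keep CD5, and can otherwise fill much of this gate and contribute both cytokines. Report counts and percentages, including the CD5+ fraction for each mouse and tissue, as it could differ with age.
6. Prepare identically fixed references, cytokine and CD5 FMOs, a YFP-only control, and unstained reporter-negative cells from each tissue. Include unstained old tissue too, as autofluorescence rises with age.

Use the first practice for digestion and titration, and the second as a dress rehearsal. If YFP fades, add anti-GFP. Run the real cohort over two or three days with both ages each day, noting any tumours or enlarged spleens.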